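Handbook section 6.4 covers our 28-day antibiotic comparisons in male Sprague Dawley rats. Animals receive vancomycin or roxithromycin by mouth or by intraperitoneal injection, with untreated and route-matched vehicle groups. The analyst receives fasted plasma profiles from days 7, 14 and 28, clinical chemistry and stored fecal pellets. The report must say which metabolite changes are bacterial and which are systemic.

The usual first move is to subtract the injected response from the oral one. Hold off, because either drug can depress microbial metabolites after injection, even renally cleared vancomycin.

1. Send pellets from both routes for drug assay and sequencing. Evidence on how injected vancomycin affects the gut is indirect.
2. Compute log10(value / same-day untreated median), which puts widely varying metabolites on a common scale.
3. Model treatment and day as fixed and rat as random, since bleeds repeat. Contrast each arm with its vehicle to remove handling effects.
4. Cluster responsive metabolites' t-values by Ward's method. **If an injected arm joins the oral arms and several secondary bile acids fall repeatedly, do not subtract it.** Doing so could erase real bacterial effects.
5. Inspect taurine-conjugated primary bile acids, because a rise favors gut exposure. Injected vancomycin may show no rise while still lowering secondary bile acids.
6. Review kidney markers before interpreting hippuric acid. It falls with either route and reflects host function as well as bacteria.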